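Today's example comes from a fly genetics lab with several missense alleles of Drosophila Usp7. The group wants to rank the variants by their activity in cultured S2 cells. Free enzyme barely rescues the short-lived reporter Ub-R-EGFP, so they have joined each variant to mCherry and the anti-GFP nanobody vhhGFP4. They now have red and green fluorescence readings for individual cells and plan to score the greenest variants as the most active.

That ranking assumes green means catalysis. Yet a deubiquitinase held tightly against its reporter can stabilize it almost completely while cutting nothing. A broken allele could look normal, just as a good inhibitor could look useless. The nanobody alone understates this background, and subtracting a dead enzyme's signal may leave almost nothing to measure. Physical shielding is a possible explanation, though it is unproven.

The crucial step is to loosen the grip. Find the arginine preceding the conserved framework 2 tryptophan in vhhGFP4 and change it to glutamine. That is R35Q. Expect background to drop far more than useful signal. Keep E103Q as an alternative, but never use both, because recruitment then stops helping.

Next, build your constructs in the order nanobody, mCherry, enzyme. Test every candidate nanobody with active enzyme, dead enzyme and no enzyme, keeping untethered enzyme alongside.

Now correct for expression. Divide transfected cells into logarithmic mCherry bins and fit mean EGFP against mean mCherry with a four-parameter logistic curve. Set an EGFP threshold from untransfected cells and interpolate M, the mCherry level needed to cross it. Relative activity equals M(reference)/M(test), so needing twice the expression means half the activity.

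Choose the nanobody that best separates active from dead while staying bright. A bright dead fusion calls for weaker binding. An active fusion resembling untethered enzyme calls for stronger binding. Confirm that an inhibitor lowers EGFP, if one is validated for the fly protein. Then rank your alleles with wild type as the reference.

To measure drug sensitivity too, make stable pools, apply a dilution series for 16–24 hours, and fit EGFP relative to untreated cells for IC50 values. Counterscreen with a second tethered deubiquitinase.

Support comes only from truncated USP7 and USP28 in 293T cells, so your active-versus-dead check is essential in flies. The reporter also depends on K48-linked chains and bypasses natural substrate recognition, so an allele defective only in substrate binding may score normally.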